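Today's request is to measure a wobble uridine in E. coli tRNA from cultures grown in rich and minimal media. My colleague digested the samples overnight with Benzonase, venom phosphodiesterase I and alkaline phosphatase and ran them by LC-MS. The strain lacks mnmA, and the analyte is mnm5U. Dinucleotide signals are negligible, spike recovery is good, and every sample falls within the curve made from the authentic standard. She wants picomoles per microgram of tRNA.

I would worry about these enzymes if I were measuring mnm5s2U or its seleno or geranyl relatives. Those can emerge partly as an unidentified product 154 Da heavier, causing an undercount despite good spikes and little dinucleotide. But this strain lacks the wobble 2-thiolation enzyme, and my analyte is the 2-oxo nucleoside, for which that product has not been seen. Ordinary calibration is appropriate. I will integrate free mnm5U, convert its area with the standard curve, account for dilution, and divide by the micrograms of tRNA digested.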